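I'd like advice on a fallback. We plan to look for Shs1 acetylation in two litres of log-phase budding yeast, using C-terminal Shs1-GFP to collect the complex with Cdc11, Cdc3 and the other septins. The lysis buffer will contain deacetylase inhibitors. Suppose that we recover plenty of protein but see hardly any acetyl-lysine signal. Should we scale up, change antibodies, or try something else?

Both of those changes would leave you relying on one engineered version of the molecule. Anything added for detection can alter its carrier's dealings with other molecules, so the answer may belong to the construct alone. Yeast genetics offers a warning: one mutant cell-cycle protein reportedly worsens defects in finishing mitosis when tagged, but relieves them when untagged, for unknown reasons.

In your case the addition is GFP, and on the C-terminus of Shs1 it is known to weaken the acetylation signal considerably. A faint blot could persuade you to abandon a real modification. A 3 kDa triple-HA tag apparently suppresses the signal too, although poorer recovery hasn't been excluded.

Take the tag off Shs1 altogether and use Cdc11-GFP as bait, preferably from the outset. The complex survives washes in 300 mM sodium acetate with 0.5% NP-40. Run a 7.5% gel to separate Shs1 from Cdc3, and silver-stain part of the eluate to judge recovery. Then probe the native Shs1 band with two independent acetyl-lysine antibodies, and check that it disappears in a strain lacking the gene.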